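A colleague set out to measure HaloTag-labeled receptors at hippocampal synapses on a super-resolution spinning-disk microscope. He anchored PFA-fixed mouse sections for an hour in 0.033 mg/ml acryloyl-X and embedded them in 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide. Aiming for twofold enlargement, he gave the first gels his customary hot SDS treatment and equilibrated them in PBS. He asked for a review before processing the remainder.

Both steps after embedding should change, whichever microscope he uses. The dye is bonded to its tag, but SDS can strip poorly anchored receptors from the gel and lower the readings. PBS sacrifices resolution to prevent an overexpansion that unsoftened sections in this formulation do not undergo.

He should trim the remaining gels and put them directly through three pure-water baths of an hour apiece, expecting roughly doubled dimensions without cracks. Because that outcome has not held in every lab, one gel should go first, with landmarks measured and damage assessed.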